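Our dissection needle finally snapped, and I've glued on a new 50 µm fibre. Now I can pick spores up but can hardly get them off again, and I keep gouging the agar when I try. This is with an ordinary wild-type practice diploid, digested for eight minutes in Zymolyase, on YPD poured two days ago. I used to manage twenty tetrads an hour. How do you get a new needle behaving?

Most likely the fibre's end is slanted or chipped, so an edge digs in before the face can form the meniscus that releases spores. I'd check these in order.

1. Inspect the tip. Touch it gently to empty agar, where it should leave a complete, even circle. A crescent or scratch means a bad face or a tilted mount.
2. If the mark changes as you adjust the holder, realign or reglue the fibre perpendicular to the agar. Keep the free length near that of the old needle, since long fibres whip about.
3. If the face is uneven, replace it. Nick several lengths with a fresh blade, snap them, and choose the flattest under a dissecting microscope.
4. If the circle is good but spores cling, suspect glue or grease. Clean the tip with ethanol, then water, and replace it if there is cured glue on the face.
5. If it still misbehaves, try a plate that works for someone else. Wet agar gouges easily and benefits from 20 minutes open in the hood.

To release a spore, approach until the meniscus just appears, then tap the bench lightly or nudge sideways as you withdraw. Leave your digestion as it is. If two or three fibres fail, buy a precut needle, and mount a spare while you're at it.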